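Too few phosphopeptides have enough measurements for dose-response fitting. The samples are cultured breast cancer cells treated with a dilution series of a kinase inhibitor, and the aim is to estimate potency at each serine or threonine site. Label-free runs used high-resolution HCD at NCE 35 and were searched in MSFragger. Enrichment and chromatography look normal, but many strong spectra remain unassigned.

Curves fitted now could omit peptides that were recorded but never identified. At this energy phosphate mostly detaches, so check whether it was searched as a variable modification. If so, replace that entirely with labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S/T/Y, which also cover multiple phosphates. Use delta mass localization and a −18.01056 fragment remainder. Expect around 15% more matches than from keeping both options, though probably a smaller gain in distinct peptides. Filter to 1% FDR and localize with PTMProphet in lability mode, without phosphoric acid loss, before refitting.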